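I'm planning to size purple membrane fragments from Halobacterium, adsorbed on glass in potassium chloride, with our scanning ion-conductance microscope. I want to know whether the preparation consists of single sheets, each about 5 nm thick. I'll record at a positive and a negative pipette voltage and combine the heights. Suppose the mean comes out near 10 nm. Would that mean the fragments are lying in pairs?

I couldn't conclude that. Gel-phase bilayers on mica give bias-dependent heights because lipid and support differ in charge, and averaging polarities can nearly double their apparent thickness. For purple membrane on glass, that is a risk to check.

I'll scan one edge at +100, −100 and +100 mV again, pausing 2–5 minutes after switches. A reversible change would point to the artifact, though agreement wouldn't prove the height. I'll count sheets using atomic force microscopy in the same buffer at about 100 pN, compared with the expected single-sheet height.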